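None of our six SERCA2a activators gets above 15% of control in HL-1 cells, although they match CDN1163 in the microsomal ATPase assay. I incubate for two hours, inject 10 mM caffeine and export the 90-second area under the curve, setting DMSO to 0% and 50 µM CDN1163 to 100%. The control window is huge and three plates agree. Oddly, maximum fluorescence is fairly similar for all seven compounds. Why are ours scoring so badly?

Most likely, CDN1163 is inflating the area that defines 100%. In HL-1 cells, two hours at a high dose can stretch the caffeine transient's half-decay from a few seconds to tens of seconds, whereas SERCA activation alone need not slow it. With caffeine holding ryanodine receptors open, decay mainly reflects calcium extrusion through NCX, so your score may be rewarding slow clearance rather than SR loading. That would explain the similar peaks and reproduce well across plates. CDN1163 may be slowing NCX, though decay alone can't establish that.

Overlay the existing DMSO, CDN1163 and test traces, then rescore using peak ΔF/F0 as fold over DMSO, reporting half-decay for every well as an off-target check. If all seven peaks exceed DMSO and only CDN1163 has a long tail, your compounds are probably working and the metric is the problem.

If the peaks also match DMSO, the dye or detector may be saturating. Check that ionomycin with calcium gives a clearly higher signal. If it doesn't, reduce the gain for detector clipping or use a lower-affinity dye such as Fluo-5F. If there is headroom, none of the seven may be increasing load much, as microsomal activity doesn't guarantee activity in cells.

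On the next plate, titrate CDN1163 from 1 to 50 µM and choose the lowest dose that reliably raises the peak. Use it only to confirm that the plate responds, since slow clearance may inflate its peak too. Titrate yours alongside in serum-free buffer to limit protein binding. If the peaks remain uninformative, measure the decay of paced transients or SR uptake in permeabilized cells, both of which report SERCA activity more directly.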